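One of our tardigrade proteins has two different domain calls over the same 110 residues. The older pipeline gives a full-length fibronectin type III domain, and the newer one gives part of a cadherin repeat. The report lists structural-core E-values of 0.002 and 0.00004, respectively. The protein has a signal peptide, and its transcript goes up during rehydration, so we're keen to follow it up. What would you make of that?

You may well have one extracellular beta-sandwich domain whose family is still unsettled. Fibronectin type III (FN3) and cadherin domains have similar seven-stranded folds, so both models can match the same stretch. I'd lean slightly towards FN3 because it accounts for a whole domain, though the older pipeline may force full-length alignments.

The smaller cadherin E-value doesn't decide it. Check whether the pipelines use whole-domain HMMER2 and local HMMER3, respectively. If so, wrong hits tend to get core E-values roughly 100 to 1,000 times smaller in the newer one, enough to explain your 50-fold gap, and neither call is convincing alone. The offset depends on the setup, so compare each value with that pipeline's known wrong hits if you have them.

An afternoon's checks should help:

1. Predict the region with AlphaFold, including about 15 extra residues on each side, and search a confident model with Foldseek. Look for a consistent family across full-length matches.
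2. Run HHpred with an alignment of tardigrade homologues, and see which family matches across the whole region.
3. Look for conserved acidic calcium-binding motifs and neighbouring repeats, which would favour cadherin. Conserved core tryptophan and tyrosine residues in the FN3 positions would favour FN3.
4. Check the gene model against your RNA-seq reads, since a missed exon can produce a partial repeat, and look for a transmembrane helix or GPI anchor.

If the fold holds up but the family stays ambiguous, call it an Ig-like beta-sandwich domain. The signal peptide and rehydration response fit either family and justify following it up regardless. For expression, take the boundaries from the predicted structure, because the partial hit probably won't fold alone.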